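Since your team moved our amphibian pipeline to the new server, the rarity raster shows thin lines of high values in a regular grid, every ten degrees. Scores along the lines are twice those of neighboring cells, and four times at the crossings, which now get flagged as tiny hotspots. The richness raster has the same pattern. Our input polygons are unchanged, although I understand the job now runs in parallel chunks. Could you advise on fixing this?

The chunks are almost certainly overlapping at their edges and being summed when merged. Two tiles meet along each edge and four at each corner, which gives exactly your doubling and quadrupling. The fix belongs in the tiling or merge step.

1. Confirm it by opening two adjacent chunk outputs and comparing their extents. They should share a row or column, with normal values in each that add up to the inflated value in the final raster.
2. Crop each chunk to its own core before merging, so that every cell belongs to exactly one tile. Define the tiles by row and column numbers on a single template raster, since inclusive coordinate bounds or outward snapping can select boundary cells twice. Keep any buffer needed for neighborhood calculations, but trim it afterward.
3. For a quick repair, rebuild from the saved chunks, taking one value in each overlap. In terra, use merge() in place of mosaic() with a sum function. This works provided the overlapping values agree.
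4. If the lines are already present within individual chunks, or the job combines tables of species and cells, remove duplicate species and cell pairs before scoring.
5. Check the range sizes used for rarity. If they were totaled across overlapping chunks, they are inflated too, which lowers scores even away from the lines. Recalculate them once per species over the full grid, then regenerate rarity.

To verify the repair, run an area around one crossing without chunking, using the same full range sizes, and subtract it from the corrected output. Richness should match exactly and rarity to rounding error. If rarity is the sum of inverse occupied-cell counts, the whole raster should also sum to the number of species mapped.

Should the chunking take time to fix, run the job as a single chunk meanwhile. Avoid smoothing away the lines, and recalculate the hotspot thresholds and any rankings made since the move, because the false hotspots may have displaced real ones.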